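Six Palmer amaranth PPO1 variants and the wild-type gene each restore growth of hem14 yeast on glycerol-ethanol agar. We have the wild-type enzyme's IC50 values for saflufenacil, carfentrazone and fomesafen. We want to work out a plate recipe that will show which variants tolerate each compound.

Growth reflects inhibitor inside cells, so one recipe based on IC50 can spare everything. Limited delivery can demand doses hundreds of times higher.

Weak-acid entry probably follows the uncharged fraction, 1/(1 + 10^(pH − pKa)). For saflufenacil (pKa 4.4), that gives 96% at pH 3 but 2.5% at pH 6. Hence start at pH 3, using 500 µM.

Carfentrazone defies this formula, favoring pH 6–7 at 100 µM. Therefore, adjust each compound's pH and dose until wild type barely grows. Fomesafen may never achieve this, leaving variant growth uninformative.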